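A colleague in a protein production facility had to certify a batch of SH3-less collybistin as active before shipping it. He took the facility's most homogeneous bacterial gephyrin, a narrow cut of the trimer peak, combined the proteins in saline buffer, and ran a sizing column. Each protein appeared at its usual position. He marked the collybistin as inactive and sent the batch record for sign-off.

Repeat the test using gephyrin's higher-oligomer fraction, near 1.2 MDa, together with brain lipids in dodecyl maltoside. Either change should allow assembly, but both give the strongest signal. His test would reject good collybistin too, because deleting SH3 does not make it stay bound to plain trimers during chromatography.

Combine both proteins and lipid at roughly 17 µM apiece, chill on ice for 30 minutes, clarify and inject. Look for both proteins in the void, against controls of each with micelles alone. Include a trusted collybistin batch, and specify the gephyrin fraction in the release procedure.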